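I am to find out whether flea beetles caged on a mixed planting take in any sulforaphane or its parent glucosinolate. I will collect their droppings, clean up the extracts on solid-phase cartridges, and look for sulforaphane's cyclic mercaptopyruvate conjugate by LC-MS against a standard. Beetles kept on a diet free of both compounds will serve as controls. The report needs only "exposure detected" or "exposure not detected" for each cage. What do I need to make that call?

The usual approach is to take the conjugate peak at face value, and its flaw is that some of that peak can arise on the bench. In fecal extracts from cabbage stem flea beetles, a 4-amino analogue that still holds the cysteine nitrogen partly turns into this 4-hydroxy compound during cleanup. Nobody has measured how much. If I were claiming transamination or picking enzymes, I would have to look for the analogue in crude extract, trace its nitrogen, and test oxidation too.

But my report asks only whether exposure is detected. Both compounds come from sulforaphane, so a hydroxy molecule formed on my cartridge is as good a witness as one formed in the beetle. Conversion cannot create it in a sample that never held a sulforaphane metabolite.

That means I need neither nitrogen labeling nor enzyme assays. I will run the cleanup as planned, match mass and retention time to the standard, and score exposure as detected wherever the peak is present and the controls lack it.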